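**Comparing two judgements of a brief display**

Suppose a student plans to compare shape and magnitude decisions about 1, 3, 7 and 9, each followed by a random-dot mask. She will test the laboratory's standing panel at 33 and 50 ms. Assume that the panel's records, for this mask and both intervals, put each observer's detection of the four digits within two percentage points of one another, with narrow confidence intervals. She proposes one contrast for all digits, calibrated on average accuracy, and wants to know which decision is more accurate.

Her design is adequate. Trouble arises in such comparisons when a mask hides some items better than others. Under superimposed O, T and X, for example, 1 and 7 attract more errors than 3 and 9. The shape decision groups the difficult pair and typically outperforms the magnitude decision, which divides it. In that situation, each item's visibility must be modelled before the gap is interpreted.

Here the panel's records already settle the matter. Detection is similar for all four digits, the estimates are precise, and they come from the very observers, mask and intervals she will use. Seeing nothing therefore favours neither straight over round nor low over high.

She should adjust the common contrast until pooled accuracy lies comfortably between chance and ceiling, then hold it fixed for both tasks. She should present the digits equally often and counterbalance block order. At each interval, she can compute every observer's difference in accuracy or d′ and report the mean with its confidence interval. She should proceed with pooled calibration and the ordinary paired comparison.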